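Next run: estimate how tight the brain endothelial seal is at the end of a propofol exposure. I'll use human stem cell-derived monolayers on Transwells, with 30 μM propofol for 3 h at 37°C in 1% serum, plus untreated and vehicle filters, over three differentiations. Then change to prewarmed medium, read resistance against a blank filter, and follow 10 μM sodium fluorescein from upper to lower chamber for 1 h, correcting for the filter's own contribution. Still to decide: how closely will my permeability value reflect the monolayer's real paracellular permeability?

If your value proved misleading despite good controls, I would first suspect the medium change, since you measure during the hour after propofol is removed. Rapid resealing could hide an effect, but junctional protein rearrangements generally take hours to reverse. Gentle exchange with warm medium should cause only a modest disturbance, and a resistance reading just before it would reveal any large shift.

The other thing a blank filter cannot see is fluorescein moving through cells. Organic anion transporters can carry it, but it is charged at physiological pH and enters cells poorly. That route would need to rival junctional flux to mislead you, which becomes plausible mainly in exceptionally tight monolayers, where permeability is already very low. It is unlikely to conceal a meaningful opening. The filter correction should also be small, because the cells are much the greater barrier.

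Your value should therefore be a good estimate of paracellular permeability to a small solute, averaged over the first hour after exposure. Use standards in the same medium, since receiver concentrations may be only a few to tens of nanomolar, and expect higher permeability to accompany lower resistance, though not proportionally. I would run it as planned.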